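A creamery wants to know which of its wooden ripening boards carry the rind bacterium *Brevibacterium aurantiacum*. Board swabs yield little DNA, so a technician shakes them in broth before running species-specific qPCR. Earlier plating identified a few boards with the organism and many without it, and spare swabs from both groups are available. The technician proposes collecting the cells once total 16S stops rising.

These signals arise from many species growing at different rates in one tube, with the most numerous dominating total 16S.

**1. Does the total plateau identify the best harvest time?**

No. A species making up a thousandth of the community could increase tenfold while adding only about one percent to the total. Harvesting at the plateau could therefore miss a late grower.

**2. How should the technician choose the time?**

Incubate known-positive and known-negative swabs individually, sampling at the start and at intervals well past the total plateau. Run the specific assay with equal DNA input, which tracks the target's share of the DNA. Plot the groups separately, because an overall median would mainly describe the negatives. Harvest where the positives peak and separate clearly from the negatives. With so few positives, confirm that time on other boards.

**3. Should the target be dropped if the broth differs from its recommended medium?**

That alone is insufficient reason. Pure-culture requirements may not predict growth alongside swab material and other microbes. The known-positive curves show whether this broth works.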